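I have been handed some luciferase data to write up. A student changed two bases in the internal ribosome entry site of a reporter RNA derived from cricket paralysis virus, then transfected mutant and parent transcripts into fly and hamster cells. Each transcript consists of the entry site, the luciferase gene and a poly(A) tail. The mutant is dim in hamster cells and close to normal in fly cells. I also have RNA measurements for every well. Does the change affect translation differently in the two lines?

Dismissing the fly signal as reversion would be a mistake. That worry belongs to replicons, where an error-prone polymerase can regenerate wildtype genomes that outgrow the mutant in one host. These transcripts encode only luciferase, so nothing copies them, and the light comes from the sequence that was delivered.

I can analyze this normally, without sequencing recovered RNA. I will subtract background, divide luminescence by reporter RNA abundance, and express the mutant relative to its parent within each line. If those ratios differ consistently across independent transfections, I will report a cell-dependent effect on translation.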